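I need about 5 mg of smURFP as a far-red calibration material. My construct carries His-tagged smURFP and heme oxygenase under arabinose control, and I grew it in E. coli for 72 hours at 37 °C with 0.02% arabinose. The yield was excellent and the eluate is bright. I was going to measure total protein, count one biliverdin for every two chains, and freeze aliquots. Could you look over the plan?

Those aliquots would probably be labeled with two to three times more chromophore than they contain. At your induction level, expect only about one chain in five to be loaded, most likely because biliverdin production lags behind translation. One per dimer is neither guaranteed nor a ceiling, and brightness cannot reveal the empty chains.

1. Regrow with 0.002% arabinose alongside your usual 0.02%, keeping time and temperature the same. This change matters most, and it should leave the large majority of chains loaded. Purify both on nickel resin.

2. Run each by denaturing intact-protein LC-MS. Look for the empty (apo) chain and the loaded (holo) chain about 583 Da above it. Sum spectra over the elution of both before deconvoluting, since a narrow window can favor one form.

3. Calculate f = holo/(apo + holo), which assumes comparable ionization. Dimers carry 2f chromophores on average. Weigh f together with yield when deciding how much culture you need.

4. To approach full loading, use the weakly induced batch. Combine 40 µM protein with 400 µM biliverdin in PBS containing 10% fetal bovine serum, and shake for 24 hours at 37 °C. It is not established that this will saturate a mostly empty batch, and it may not help variants that attach pigment poorly, such as monomeric smURFP.

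5. Repeat the nickel purification to remove serum and free biliverdin.

6. Repeat the LC-MS. The apo peak should have nearly vanished. As a cross-check, chromophore absorbance per unit of total protein should have risen. A zinc-stained gel shows attachment but cannot give the fraction.

7. Label the aliquots with the chain concentration, the measured f, and their product, which is the chromophore concentration.

The loading levels I have suggested are rough and thinly replicated. Use them for planning, and measure again whenever you make a new batch.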